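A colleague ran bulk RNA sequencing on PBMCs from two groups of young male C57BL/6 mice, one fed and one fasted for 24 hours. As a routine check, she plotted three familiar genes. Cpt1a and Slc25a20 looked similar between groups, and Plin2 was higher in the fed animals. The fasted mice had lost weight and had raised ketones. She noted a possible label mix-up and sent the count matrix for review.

Relabeling these libraries could turn a correct experiment backward. Her check assumes that PPARα targets rise as they do in human PBMCs. After a 24-hour mouse fast, little change in Cpt1a and Slc25a20 together with lower Plin2 is the expected picture, whether transcripts are sequenced or measured by qPCR.

She should keep the labels and examine Srebf1, Insig1 and Scd1, which report the loss of SREBP-1 activity as insulin declines. First, she should make sure the fed counts are high enough to reveal a decrease. Next, she should estimate log2(fasted/fed) from normalized counts across the groups. Negative values for all three, alongside the weight and ketone changes, confirm the response and remove her reason for suspecting a swap.

If those genes are flat, she should ask whether the controls had really eaten and whether cell proportions differ. Bulk counts cannot distinguish population shifts from regulation within cells.

Other groups have had mixed results with these markers, so she should also check their directions in independent samples with certain feeding histories.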